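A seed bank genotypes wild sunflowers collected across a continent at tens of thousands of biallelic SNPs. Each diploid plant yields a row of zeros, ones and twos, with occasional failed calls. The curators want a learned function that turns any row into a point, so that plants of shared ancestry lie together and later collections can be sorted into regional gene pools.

Under random mating, a genotype is the sum of two allele draws at population frequency q, so g ~ Binomial(2, q). Plants from one population share q but differ in g, usually by one allele where they differ. A useful encoder must tolerate such differences.

Contrastive training teaches tolerance of whatever separates two views of one plant. Masked views agree at every jointly visible site, whatever the masking rate, so they never present this variation. That suggests an unflagged one-allele step with probability f:

P(0→1) = P(2→1) = f, and P(1→0) = P(1→2) = f/2.

Otherwise the call stays unchanged. Since f is a training device, it need not be biologically plausible. Draw it uniformly from 0 to 0.99 per view. Then represent failed calls by supplementary masking at a separately drawn rate, and use other plants as negatives.

This argument motivates the recipe without proving the mechanism. Omitting flips can multiply classification error by roughly four, but the factor for sunflowers is unknown. Estimate it by training both ways and assigning held-out plants from their three nearest training neighbors.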